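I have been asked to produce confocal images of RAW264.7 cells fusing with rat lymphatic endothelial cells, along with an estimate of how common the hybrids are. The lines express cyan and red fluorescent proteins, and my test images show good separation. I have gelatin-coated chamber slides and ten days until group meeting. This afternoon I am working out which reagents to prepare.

The essential bottle is low-glucose DMEM with 10 mg/mL BSA and no serum or endothelial supplements. If I simply kept feeding with growth medium, I could search many fields for one hybrid, whereas serum withdrawal should make candidates at least ten times commoner. My slides therefore get one night in 5% FBS, three DPBS rinses, and then five days in the albumin medium. One chamber keeps 10% FBS as a baseline. To exclude swallowed cells, I will count only those with both colors throughout and multiple intact nuclei.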